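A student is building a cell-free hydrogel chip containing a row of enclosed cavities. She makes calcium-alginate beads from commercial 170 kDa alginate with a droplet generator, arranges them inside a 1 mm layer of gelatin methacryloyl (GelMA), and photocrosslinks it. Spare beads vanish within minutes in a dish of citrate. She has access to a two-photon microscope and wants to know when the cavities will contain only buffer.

**Do the spare beads answer her question?**

They do not. Citrate undoes calcium crosslinks, but embedded alginate can stay for days, probably because GelMA obstructs long chains.

**What should she change?**

She should first shorten the chains to roughly 16 kDa by stirring aqueous alginate for three days at 80 °C, and later leach the chip for 48 hours.

**How will she know it worked?**

Since success varies between laboratories, she should image cavities made with fluorescein-labeled alginate before and after leaching, using untreated alginate as her control.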